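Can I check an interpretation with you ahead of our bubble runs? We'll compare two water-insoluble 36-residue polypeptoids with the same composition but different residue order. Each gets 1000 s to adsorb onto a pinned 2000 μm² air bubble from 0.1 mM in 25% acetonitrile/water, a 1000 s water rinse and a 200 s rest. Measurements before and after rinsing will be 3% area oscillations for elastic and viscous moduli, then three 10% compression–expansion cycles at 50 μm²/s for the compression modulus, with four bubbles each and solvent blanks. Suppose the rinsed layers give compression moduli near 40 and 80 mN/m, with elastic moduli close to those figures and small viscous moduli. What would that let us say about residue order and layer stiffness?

Bubble dilatational methods were developed for fluid surfactant layers and rely on uniform, isotropic tension and a surface that survives deformation unchanged. A rinsed, insoluble polypeptoid film might instead jam, buckle or be permanently rearranged by compression.

Here, each 10% stroke takes 4 s and changes tension by roughly 4 or 8 mN/m, a modest load unless the film is already near collapse. To create the contrast, restructuring would have to halve or double one modulus. Yet the 3% oscillations, made before the post-rinse compressions, give the same values with little dissipation. The pre-rinse cycles are also unlikely to leave such a mark, since they occur in a solvent where chains can rearrange more readily.

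A solid film could also support shear stress, making the spherical Laplace analysis approximate. At these strains, however, a bubble that remains a pinned spherical cap is unlikely to conceal a twofold error, and agreement between amplitudes argues against wrinkling.

The results would support the conclusion that residue order changes layer stiffness: after identical preparation, both sequences form predominantly elastic layers, one about twice as stiff in dilation on these timescales. Whether sequence acts through adsorbed amount, conformation or interchain contacts would remain open.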